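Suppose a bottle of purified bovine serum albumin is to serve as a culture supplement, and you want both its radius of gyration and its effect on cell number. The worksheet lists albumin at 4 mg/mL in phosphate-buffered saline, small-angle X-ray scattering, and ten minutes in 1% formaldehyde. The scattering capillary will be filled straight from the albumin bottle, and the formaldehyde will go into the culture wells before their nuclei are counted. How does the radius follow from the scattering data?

When purified albumin is itself exposed to 1% formaldehyde, it aggregates within ten minutes and its apparent size grows. Here the capillary is filled from the bottle, so the protein in the beam never meets the fixative or anything else in that stock. The ordinary derivation applies.

1. Start with what the detector records. Protein, buffer and capillary all scatter, so subtract a buffer measurement made in the same capillary. Express the remainder as I(q), where q = 4π sin(θ)/λ, the scattering angle is 2θ, and λ is the wavelength.

2. Consider two points in one molecule, separated by r. Their scattered waves interfere, and averaging over all orientations gives a contribution proportional to sin(qr)/(qr). In dilute solution, the intensity is the sum over all such pairs.

3. Expand at small angles, where sin(qr)/(qr) is approximately 1 − q²r²/6. The mean squared separation of the pairs is twice the square of the radius of gyration, Rg. The sum therefore becomes I(q) ≈ I(0)(1 − q²Rg²/3).

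4. Write this, to the same order, as I(q) ≈ I(0) exp(−q²Rg²/3). Taking logarithms gives the Guinier relation, ln I(q) ≈ ln I(0) − q²Rg²/3.

5. Plot ln I against q² and fit a straight line at the lowest usable angles. If its slope is m, then Rg = √(−3m). Adjust the fitted range until its largest q multiplied by Rg is no more than about 1.3. With q in inverse nanometers, the radius comes out in nanometers.

6. Carry the slope's standard error, s, into the answer. The corresponding error in the radius is 3s/(2Rg).

The cell count requires only that nuclei remain in place and distinguishable, which does not depend on proteins retaining their native size or shape. Fix the wells with 1% formaldehyde as written, count them, and report the albumin radius from the Guinier fit.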